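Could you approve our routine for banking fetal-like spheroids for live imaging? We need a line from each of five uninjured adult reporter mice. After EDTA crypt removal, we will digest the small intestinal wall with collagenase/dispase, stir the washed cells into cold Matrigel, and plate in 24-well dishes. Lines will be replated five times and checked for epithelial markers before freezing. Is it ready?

I wouldn't worry about fibroblast carry-over, since your repeated replating should remove it.

I would hold off because newly freed cells get no time on a surface before being enclosed. Cells taken from undamaged tissue may be quiescent, and spreading is thought to activate them by resembling injury, though nobody has proved it. With your digest stirred into gel, expect only one or two of the five lines, and the other reporters would be missing from your bank.

Please seed in liquid first and cover afterwards, which should give you most or all of them. Set 150–200 µL Matrigel in each well, then pipette on the cells in 250 µL EGF/Noggin/R-spondin medium. Give them an hour at 37°C to attach, draw off the liquid gently, and set another 100–150 µL Matrigel on top. Use that medium with 10 µM Y-27632 for 48 hours, and basal medium thereafter. From the first passage onward, your usual embedding is fine.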